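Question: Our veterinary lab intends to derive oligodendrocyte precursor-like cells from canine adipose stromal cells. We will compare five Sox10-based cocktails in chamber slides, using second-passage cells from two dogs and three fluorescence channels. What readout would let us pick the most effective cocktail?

Best answer: You'll be importing identity markers into untested territory, where other cells may share them and inflate your counts. Similarly, genes used to detect bile acid conversion overcall it in stool from people with short bowel syndrome, probably because other bacteria carry near matches.

In rat adipose cells, Sox10 alone triggers O4 and proliferation without full conversion, and MBP, MOG, CNPase and O1 are detectable before treatment. Dogs may differ, but those stains could reward a failed cocktail.

Try myelin-associated glycoprotein (MAG), which in the rat system is absent initially and appears unusually early. Conversion there takes three to four weeks, so sample at four and six, with spare slides for later. Check that your antibody recognises canine MAG, and that vector-only and Sox10-only cultures are largely negative. If so, rank by the fraction of small, branched, MAG-positive cells.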